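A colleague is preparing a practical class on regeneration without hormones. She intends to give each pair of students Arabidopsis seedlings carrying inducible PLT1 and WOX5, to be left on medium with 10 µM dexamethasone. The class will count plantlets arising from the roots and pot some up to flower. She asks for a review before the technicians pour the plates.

The plan is sound. Had she chosen stable tomato lines, this medium would give masses of stalled globular structures, and the class would need dexamethasone in alginate beads to obtain plants. Her seedlings are Arabidopsis, however, and their roots regenerate fertile plants on continuous 10 µM dexamethasone. Making beads would add work that the exercise doesn't need. A solvent-only plate per pair will let students see uninduced roots for comparison. She should have the induction plates poured as proposed.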